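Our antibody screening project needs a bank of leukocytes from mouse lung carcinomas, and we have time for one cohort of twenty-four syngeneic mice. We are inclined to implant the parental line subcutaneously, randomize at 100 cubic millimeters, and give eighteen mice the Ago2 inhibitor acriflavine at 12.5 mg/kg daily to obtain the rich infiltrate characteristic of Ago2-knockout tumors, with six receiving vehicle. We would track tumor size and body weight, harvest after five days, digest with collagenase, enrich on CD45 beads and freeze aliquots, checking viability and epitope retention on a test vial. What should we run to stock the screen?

What we need is leukocytes, and their number depends on tumor mass as much as on richness. If these tumors double every three days or so, five days takes them from 100 to about 300 cubic millimeters. Guessing at ten million recovered leukocytes per gram, we would get three million per mouse, or seventy million overall, and perhaps half that after thawing. If acriflavine halved the final mass, it would have to double the infiltrate just to break even.

Can we count on that? A knockout tumor lacks the whole protein in its cancer cells from implantation onward. We would be partly inhibiting it for five days throughout the mouse, with a compound that also inhibits HIF-1 and intercalates into DNA. A new T cell response takes about a week, and the drug could meanwhile reduce myeloid recruitment, though labs' results differ on whether it lowers infiltration. Committing three quarters of our only cohort looks like a poor bet.

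Acriflavine is also a fluorescent dye. Each dose gives a 20 gram mouse about a micromole, or 50 micromolar if spread evenly before clearance. Low micromolar concentrations can stain cells, so retaining even a few percent could leave our bank glowing green and obscure weak binding in a fluorescence screen. We cannot be sure how much would survive washing, but a vial could have good viability and intact epitopes and still carry it.

The processing worries us less. Our test vial already covers collagenase and freezing damage, and CD45 beads suit a broad leukocyte bank, although we should expect to lose most neutrophils on thawing.

So we will drop acriflavine and grow the parental tumors untreated in all twenty-four mice, harvesting each at about 600 to 800 cubic millimeters, or sooner if ulceration or welfare limits require it. Those few extra days should roughly double our material, which we will digest, enrich, freeze and check as planned.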